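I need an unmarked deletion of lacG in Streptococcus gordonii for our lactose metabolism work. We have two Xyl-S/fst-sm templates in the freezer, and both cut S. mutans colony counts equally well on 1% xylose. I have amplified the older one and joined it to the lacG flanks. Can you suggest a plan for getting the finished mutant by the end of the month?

Sequence both templates first, especially XylR residue 7. Although A7S and A7T perform alike in S. mutans, A7T gives roughly thousandfold selection in S. gordonii and A7S gives virtually none. Your older template could fail completely.

Get A7T if necessary, and compare the variants at lacG, since this finding comes from just one strain. Plate dilutions of several clones with and without 1% xylose. Attempt replacement only with a clone that grows normally uninduced and loses at least a thousandfold in CFU/mL when induced. If counts barely fall, change the variant.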